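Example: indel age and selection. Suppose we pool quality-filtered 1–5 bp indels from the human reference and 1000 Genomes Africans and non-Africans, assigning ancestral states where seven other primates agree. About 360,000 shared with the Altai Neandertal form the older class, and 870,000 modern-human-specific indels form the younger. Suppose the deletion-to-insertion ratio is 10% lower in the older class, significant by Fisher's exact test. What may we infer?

Purifying selection removes harmful variants over time, so older variants have been filtered more thoroughly than younger ones. If the mutation process has stayed similar, the more harmful type of indel should be scarcer in the older class. Sharing with a Neandertal usually marks a variant as predating our split, roughly half a million years ago.

Some shared indels instead entered through interbreeding. Could they explain the gap? Non-Africans carry about 2% Neandertal ancestry each, and even pooled across people, indels acquired this way should be a small minority of the shared class. Suppose they make up 5%. Lowering a deletion-to-insertion ratio of 2 to 1.8 would require them to be only about 20% deletions, against 67% for the rest. There is no reason to expect such a reversal, and if they simply resembled young variants, they would slightly narrow the gap.

We may therefore infer that deletions are depleted among older variants, supporting stronger purifying selection, on average, against short deletions than against short insertions.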